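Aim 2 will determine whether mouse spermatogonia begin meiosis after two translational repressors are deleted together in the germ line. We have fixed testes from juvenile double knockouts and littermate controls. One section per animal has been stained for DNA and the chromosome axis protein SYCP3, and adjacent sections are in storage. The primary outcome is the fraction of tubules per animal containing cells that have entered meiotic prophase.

Absent SYCP3 will not by itself count as failed entry, because deleting RNA regulators can remove a marker while the transition proceeds. HIM-3 behaves this way in C. elegans gld-1 gls-1 mutants, although that single genotype makes it only a possibility in mice.

We will therefore score adjacent sections for prophase chromatin morphology, loss of spermatogonial markers and an independent meiotic marker, DMC1. Tubules where these agree will count as positive even without SYCP3. A negative call will require that meiotic morphology and both meiotic markers are absent.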